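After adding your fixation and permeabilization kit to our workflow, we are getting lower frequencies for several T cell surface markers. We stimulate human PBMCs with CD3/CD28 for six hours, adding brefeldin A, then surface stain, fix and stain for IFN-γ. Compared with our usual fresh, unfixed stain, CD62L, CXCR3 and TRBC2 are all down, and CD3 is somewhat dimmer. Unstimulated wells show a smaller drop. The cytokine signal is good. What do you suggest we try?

The stimulation is the likeliest cause of most of this drop. CD3/CD28 activation causes CD62L shedding and downregulates CXCR3 and the TCR/CD3 complex, including TRBC2, while brefeldin A limits their replacement. The smaller drop in unstimulated wells could come from culture, brefeldin A or fixation.

To separate these, surface stain one donor's fresh cells, unstimulated cells with and without brefeldin A, and stimulated cells. Split each sample, acquiring half unfixed and half after the kit. Differences between halves come from fixation and permeabilization, while losses already present in unfixed cells arose earlier.

Then apply whichever changes match the result:

1. For CD62L, add an ADAM17 inhibitor such as TAPI-1 before stimulation, titrating from about 10 to 50 µM and confirming that IFN-γ is unaffected. If you only need memory subsets, CD45RA with CD27 is more stable over six hours.

2. For TRBC2 and CD3, the stimulating CD3 antibody may block staining as well as drive internalization. Stain TRBC2 before adding your CD3 detection antibody, and gate generously on CD3 so you keep the responding cells. Including TRBC1 helps, since more double negatives indicate lost detection. Staining after permeabilization can recover internalized receptor if your clones recognize fixed epitopes.

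3. For CXCR3, use a bright conjugate and try staining for 15 to 20 minutes at 37°C before stimulation, checking that prelabeling does not alter the response.

4. If brefeldin A contributes, add it for only the final four hours, which usually preserves a good IFN-γ signal.

5. If the fixed halves are lower, use the shortest recommended fixation, wash promptly and set gates with identically fixed controls. Replace any affected fluorochromes, checking tandems and PerCP first.

If you need true baseline frequencies, take them from a parallel fresh stain, or sort subsets before stimulation to link them to cytokine production. Should a loss persist only after fixation, send us the paired plots, clones and fluorochromes.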